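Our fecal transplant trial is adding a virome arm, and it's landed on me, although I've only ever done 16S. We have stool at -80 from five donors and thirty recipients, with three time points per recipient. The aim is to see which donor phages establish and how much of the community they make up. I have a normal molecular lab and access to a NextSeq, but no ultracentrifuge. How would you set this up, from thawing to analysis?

I'd sequence nuclease-treated viral particles from all 95 samples, build a donor phage catalogue, and track it in recipients. You don't need an ultracentrifuge. Pilot six samples first, and check that each recipient has a pretransplant sample, since attribution depends on it.

Thaw about 0.5 g on ice, vortex in 10 mL SM buffer, and spike in a known amount of a non-gut phage to measure recovery. Spin twice at 5,000 g for 10 minutes and filter through 0.45 µm PES. Add PEG 8000 to 10% and NaCl to 0.5 M, leave overnight at 4°C, and pellet at about 10,000 g for 30 minutes. Centrifugal 100 kDa filters are quicker, but can clog. Resuspend, treat with DNase for an hour at 37°C, inactivate with EDTA and heat, then extract with proteinase K and a viral DNA kit.

Avoid multiple displacement amplification, which inflates small circular genomes and would distort your proportions. Tagged random reverse transcription followed directly by PCR (SISPA) may also favour single-stranded DNA phages. This varies between labs, so check with known single- and double-stranded spike-ins before resorting to it. Use a low-input library kit that captures single-stranded DNA too, such as xGen ssDNA & Low-Input, with unique dual indexes. Aim for 10 million 2 × 150 read pairs per sample, and two to three times that for donors. Include a blank per batch, keep each recipient's samples together, and prepare donors separately, since carryover mimics engraftment.

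Remove human and PhiX reads, assemble with metaSPAdes, identify viruses with geNomad, and assess them with CheckV. Cluster donor and recipient contigs together at 95% identity over 85% of the shorter sequence, then map reads back, calling presence at 75% coverage breadth. Count a phage as established if it's in the donor, absent at baseline and present at both follow-ups. Confirm strains with inStrain, using other donors' recipients to gauge chance matches. Report their summed, length-normalised share of viral abundance.

If the budget allows, add bulk metagenomes, which capture prophages arriving inside donor bacteria. They're also your best fallback if particle yields are poor, so reserve stool at the first thaw.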